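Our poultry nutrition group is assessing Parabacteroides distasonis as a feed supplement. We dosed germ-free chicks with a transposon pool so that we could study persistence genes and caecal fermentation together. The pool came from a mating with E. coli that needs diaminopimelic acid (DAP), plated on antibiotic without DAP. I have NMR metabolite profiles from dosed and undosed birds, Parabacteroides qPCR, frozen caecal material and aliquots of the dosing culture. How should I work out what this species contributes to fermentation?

Start by finding out whether the chicks also received live E. coli. The mating strain carries the transposon and usually resists its antibiotic, so your selection may have rested on DAP starvation alone. Residual DAP, cross-feeding or escape from auxotrophy could let some cells through into a gut with little competition. How often this happens is not established, and neither your qPCR nor the undosed birds would show it.

1. Spread a counted aliquot of the dosing culture on plates with and without DAP, and incubate in air to exclude Parabacteroides. Growth confined to DAP plates points to the donor. Growth without DAP points to an escapee or another contaminant. If N library cells yield nothing, the 95% upper limit on the culturable donor fraction is about 3/N.

2. If you find donor, clean the pool before reuse with an independent counterselection that your recipient tolerates. Then recheck purity and insertion diversity.

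3. Test the birds whatever the plates show, as this matters most. Use shotgun taxonomic profiling of caecal DNA, or E. coli qPCR at minimum. Include undosed birds, extraction blanks and a sample spiked with donor. Follow up positives with donor-specific markers and culture, since recent dosing can leave DNA from dead cells.

4. Divide each species' read count by its genome size, and rescale these values to sum to one. Multiply by total cells per gram from flow cytometry to obtain loads.

5. Report monocolonisation, with its detection limit, if you detect only P. distasonis. Report a mixed exposure with both loads if donor is present. If testing proves impossible, write "chicks given the library" and say that carryover was not excluded.

In birds carrying donor, be particularly wary of acetate, formate, lactate, succinate, ethanol and ethanolamine. Plot them against donor load, but do not treat a flat relationship as clearance. Reproduce the important differences with pure wild-type P. distasonis before making claims for the supplement.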